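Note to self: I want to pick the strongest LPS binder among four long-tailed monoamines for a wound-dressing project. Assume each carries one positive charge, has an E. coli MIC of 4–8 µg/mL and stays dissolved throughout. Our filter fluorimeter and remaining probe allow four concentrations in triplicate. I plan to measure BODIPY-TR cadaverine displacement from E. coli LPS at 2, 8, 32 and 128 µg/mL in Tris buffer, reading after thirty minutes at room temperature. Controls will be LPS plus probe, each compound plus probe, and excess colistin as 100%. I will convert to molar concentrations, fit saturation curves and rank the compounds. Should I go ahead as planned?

The ranking requires a given rise in fluorescence to mean the same amount of displacement for every compound. Charge is equal, precipitation is excluded, and molar conversion handles differences in mass. Thirty minutes should suffice for equilibration. The similar MICs say little about LPS affinity, since these compounds can kill by disrupting the inner membrane.

What remains different is the hydrophobic portion, which affects the reporter as well as binding. For an assumed molecular weight of 300, the series spans about 7 to 430 µM. Towards the top, long-tailed amines may form micelles while remaining fully dissolved. Micelles can take up the probe and change its brightness, an effect that the compound-plus-probe control would reveal.

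That control cannot reveal what happens when LPS is also present. Cationic amphiphiles insert into anionic LPS aggregates and can form mixed assemblies well below their own critical micelle concentrations. Probe diluted within these assemblies can brighten without being released, while released probe can be taken up again. The LPS-plus-probe baseline therefore no longer describes the treated material, and colistin need not define the same maximum. Each amine could have its own plateau, reflecting its detergent action.

Four concentrations cannot reliably separate that plateau from the midpoint and slope, especially when the upper two, which anchor the fit, are the most suspect. Triplicates would only make a distorted curve more precise.

The planned fits thus carry a substantial risk of selecting the best detergent as the strongest binder, and the design should change. The remaining probe is better spent on four lower, matched molar concentrations, such as 2, 5, 12 and 30 µM, with the same controls and no saturation fit. That range is an estimate and reduces the artefact without excluding it, so the responses should serve as a shortlist, with the winner confirmed by a probe-free binding measurement such as equilibrium dialysis.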